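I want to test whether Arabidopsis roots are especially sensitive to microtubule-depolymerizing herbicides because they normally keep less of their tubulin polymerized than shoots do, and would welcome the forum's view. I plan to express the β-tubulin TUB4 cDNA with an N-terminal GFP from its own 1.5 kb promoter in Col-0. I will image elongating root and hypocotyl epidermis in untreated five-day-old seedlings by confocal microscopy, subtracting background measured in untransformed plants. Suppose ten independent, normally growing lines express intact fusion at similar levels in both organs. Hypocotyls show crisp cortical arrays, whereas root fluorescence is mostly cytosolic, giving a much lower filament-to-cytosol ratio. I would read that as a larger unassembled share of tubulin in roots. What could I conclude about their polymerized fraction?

The inference requires that the fluorescence comes from intact fusion, that the ratio reflects its assembly, and that the fusion assembles like native tubulin in both organs.

Intact protein and background subtraction address free GFP and autofluorescence. Ten lines exclude insertion effects, and similar expression argues against simply having more fusion in roots. Imaging is less secure, since highly vacuolated hypocotyl cells have a thin cytoplasm that can sharpen filament contrast. Even a perfect optical correction, however, would only establish how the fusion is distributed.

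The weakest assumption is thus that GFP-TUB4 represents tubulin generally. The tagged subunit must fold, pair with α-tubulin and compete with native β-tubulins for incorporation. Roots and hypocotyls can differ in isotype mixture, native tubulin abundance and folding capacity, so the tag may be a greater handicap in one organ. Full-length fusion that is unpaired or poorly incorporated would still glow in the cytosol. Crisp hypocotyl arrays validate incorporation only in hypocotyls, and normal growth is expected if native tubulin builds the root arrays.

Indeed, elongating root cells need well-organized cortical microtubules, so normally growing roots very probably contain arrays that this reporter shows poorly. A larger soluble pool and poor incorporation of the fusion both predict the proposed images, and both would recur in all ten lines.

The result would therefore suggest that less of the GFP-TUB4 is assembled in roots, while leaving their native polymerized fraction, and its bearing on herbicide sensitivity, undetermined. The hypothesis should instead be tested by immunoblotting soluble and polymerized endogenous tubulin from untransformed roots and hypocotyls, using a microtubule-preserving extraction checked with oryzalin-treated and taxol-treated samples.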